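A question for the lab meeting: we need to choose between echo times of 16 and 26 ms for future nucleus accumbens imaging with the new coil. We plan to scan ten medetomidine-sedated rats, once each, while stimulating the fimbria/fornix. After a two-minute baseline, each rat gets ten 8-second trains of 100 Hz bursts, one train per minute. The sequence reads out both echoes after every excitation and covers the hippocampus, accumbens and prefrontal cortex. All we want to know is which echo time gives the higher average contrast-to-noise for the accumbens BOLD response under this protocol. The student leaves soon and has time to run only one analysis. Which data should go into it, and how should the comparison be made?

Both echoes follow every excitation, so the 16 and 26 ms series share the same animal, stimulus, motion and depth of sedation. This makes the comparison naturally paired, with ten rats as the independent units.

The longer echo gives a larger fractional BOLD change but retains less signal, particularly in a ventral region vulnerable to susceptibility losses. Percent change alone would favour 26 ms, and temporal signal-to-noise alone would probably favour 16 ms. The useful quantity is response amplitude divided by temporal noise in the same units.

Repeated high-frequency stimulation could change the response across trains, and an early train might provoke hippocampal afterdischarges. That would matter for interpreting the circuitry, but both echoes see the same events, and the target is the average under this very protocol. Selecting early or late trains would discard data and answer a different question. Drifting sedation is likewise shared. A slow response tail could inflate the residuals, but should do so at both echoes, and the two-minute baseline alone would give a less representative noise estimate.

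Voxel selection could really bias the result, since choosing active voxels at one echo favours that echo. An anatomical region avoids this and keeps any dropout as a legitimate cost. The hippocampal and prefrontal signals do not bear on the choice.

The student should use the baseline and all ten trains from all ten rats, extracting the mean accumbens time course at each echo. Each series gets the same model, with one stimulus response regressor and slow drift terms, and contrast-to-noise is the fitted amplitude divided by the residual standard deviation. The one precaution is to apply identical anatomical masks and motion corrections to both echoes. The mean of the ten within-rat differences, reported with its paired 95% confidence interval, then picks the echo time. I am confident that this is a fair comparison, though I cannot tell beforehand which will win, and a narrow interval around zero would mean the choice hardly matters.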